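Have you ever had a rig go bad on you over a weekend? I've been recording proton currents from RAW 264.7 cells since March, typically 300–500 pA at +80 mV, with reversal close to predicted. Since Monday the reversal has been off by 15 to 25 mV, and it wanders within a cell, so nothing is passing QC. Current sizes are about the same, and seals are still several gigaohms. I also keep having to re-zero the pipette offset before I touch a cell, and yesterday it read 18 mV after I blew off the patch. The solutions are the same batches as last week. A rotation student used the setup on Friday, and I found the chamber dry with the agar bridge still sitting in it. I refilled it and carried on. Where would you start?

Start with the agar bridge. Drying can leave cracks or air gaps that refilling the chamber won't fix, and an unstable reference explains both the offset and the wandering reversal.

1. Replace the bridge with fresh 2 to 3% agar in your usual electrolyte, refill its reservoir, and clean off any salt crust.
2. Zero an open pipette in the bath and watch for ten minutes. It should stay within 1 to 2 mV.
3. If it drifts, rechloride both silver wires in bleach for 15 to 20 minutes and rinse, or replace the reference pellet.
4. If drift persists, connect the model cell. A steady reading points to the holder or ground lead, while drift implicates the headstage or amplifier.

Exclude the recordings since Monday, because a wandering offset can't be reliably subtracted. Keep spare bridges submerged in electrolyte.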